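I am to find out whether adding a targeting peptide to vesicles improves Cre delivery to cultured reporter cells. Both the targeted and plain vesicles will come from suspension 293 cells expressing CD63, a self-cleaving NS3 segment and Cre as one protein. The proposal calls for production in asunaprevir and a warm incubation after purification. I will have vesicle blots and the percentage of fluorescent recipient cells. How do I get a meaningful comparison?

Before I compare targeting, I need to know what the vesicles carry. Under asunaprevir, nearly all their Cre will remain attached to CD63. Warming for as long as 72 hours won't appreciably change that. Two negative reporter results could then lead me to dismiss the peptide when neither preparation had much cleaved Cre to offer.

So the main change is to produce without inhibitor, which yields cleaved Cre plus some fusion. I'll drop the warm incubation as well, because drug-free vesicles gain nothing from it either.

For both vesicle types, I'll transfect in serum-free medium and harvest after 48 hours. Isolation will be at 4°C, by differential centrifugation, flotation through iodixanol and a wash in PBS. I'll use the material fresh or freeze it at −80°C.

Then I'll blot cells and equal amounts of vesicles, comparing cleaved Cre at about 38 kDa so that I don't mistake a loading difference for targeting. A small culture in 3 µM asunaprevir will locate the fusion at about 100 kDa. Another will express unanchored Cre, whose presence in vesicles would suggest passive loading or contamination. Resistance to proteinase K unless I add detergent will show enclosure, although it can't tell me when the cut happened.

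Delivery is a separate matter, and it isn't established for NS3 vesicles. The C1A/S155D DnaB mini-intein gives more cleaved Cre, also without needing warmth. Its vesicles produce Cre activity in cultured reporter cells with chloroquine, which aids endosomal escape, and not without it. About 50 µM works, but I must check toxicity in our recipients.

I'll test drug-free, unwarmed NS3 vesicles with and without chloroquine, alongside an intein preparation. If NS3 gives little cleaved Cre or no reporter signal, I'll run the peptide comparison with the intein.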